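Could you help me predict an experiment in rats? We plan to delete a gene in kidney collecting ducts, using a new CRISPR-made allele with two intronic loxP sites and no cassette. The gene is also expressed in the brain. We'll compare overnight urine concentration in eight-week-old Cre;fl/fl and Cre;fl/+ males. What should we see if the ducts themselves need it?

Before predicting, I'd notice that your controls lack part of the apparatus as well as the deletion. Apparatus is seldom guaranteed to be inert, and its effects end up in the treatment's column. Fruit flies, for instance, linger at plain agar far longer than at water, so a bait can beat water without any attractive ingredient.

Your agar is the pair of edited alleles in every organ. You'd expect dilute urine if the ducts need the gene to concentrate it, but you might get the same if the edits disable it in the brain, which regulates water balance. The kidney would take the blame either way.

Mouse floxed alleles can be nearly null without Cre, even when intronic, cassette-free and unremarkable by qPCR. I can only suspect it of your rats, so add Cre-negative fl/fl and fl/+ males, test their urine, and stain kidney and brain for protein. A sound allele should leave both groups normal. Only a defect beyond that of Cre-negative homozygotes counts towards a requirement in the ducts.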